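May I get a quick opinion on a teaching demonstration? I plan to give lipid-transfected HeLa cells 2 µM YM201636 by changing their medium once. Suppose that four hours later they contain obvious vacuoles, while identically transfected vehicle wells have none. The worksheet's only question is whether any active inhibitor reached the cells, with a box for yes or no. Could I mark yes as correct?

Yes, you could. Vacuoles that appear with the drug and are absent from matched vehicle wells answer that question.

There is a reason for more care in other experiments with these materials. Going by informal laboratory experience, YM201636 precipitates easily when it meets transfection reagents. Because HeLa cells show a slight response to as little as 100 nM in four hours, vacuoles cannot demonstrate that a full 2 µM stayed dissolved. For anyone measuring potency or comparing response sizes, I would prescribe at least three washes with complete medium before dosing, followed by a search for precipitate.

Your worksheet asks only whether any active drug arrived. Whether the cells received all of it or a twentieth, the answer is the same. The vehicle wells already account for vacuoles that transfection, solvent or the medium change might produce.

Keep your single medium change, match the solvent concentration between wells, and have the class view both conditions at the same time point. If only the treated cells are vacuolated, mark yes as correct.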